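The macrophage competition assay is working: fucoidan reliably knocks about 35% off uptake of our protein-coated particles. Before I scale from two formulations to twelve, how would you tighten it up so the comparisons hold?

I'd make every plate a self-contained comparison, with vehicle and fucoidan wells for each formulation and one of your original two as a running reference. That separates formulation differences from day-to-day changes in the cells.

- Run triplicates on three independent days, varying well positions and fixing passage range, seeding density, serum lot and timing.
- Buy enough of one fucoidan lot for the whole study, since potency varies. Titrate it once, around 10 to 300 µg/mL or higher if needed, and use a nontoxic dose on the plateau.
- Match doses by particle number or surface area, and check size in assay medium with and without fucoidan, because aggregation changes delivery.
- Confirm that uptake is still linear with time and dose for your fastest formulation.
- Include cells alone, a 4 °C binding control and chondroitin sulfate as a noncompeting polyanion.
- Test each formulation bare and coated, with and without fucoidan, in serum-free medium. Saturating fucoidan can raise uptake of some bare particles, such as PEGylated polymersomes. If yours rise, the net inhibition may understate blockade, so report both responses.

Report percentage inhibition against each formulation's own vehicle after background subtraction, alongside absolute uptake corrected for particle brightness. Analyse log signals with day as a block, testing the formulation by treatment interaction. Your existing day-to-day scatter will show whether three repeats can resolve the differences you care about.

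If twelve won't fit comfortably, split them across plates with the reference on each, reshuffling the groups each day. Stagger additions so every well gets the same exposure.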